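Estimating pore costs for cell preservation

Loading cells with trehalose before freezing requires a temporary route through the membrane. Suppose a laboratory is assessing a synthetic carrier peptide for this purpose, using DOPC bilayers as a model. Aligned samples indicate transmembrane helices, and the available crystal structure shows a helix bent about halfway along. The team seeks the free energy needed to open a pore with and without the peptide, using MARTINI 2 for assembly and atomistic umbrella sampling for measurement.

Much of the answer is fixed when the coarse-grained topology is written. A bend entered as a turn loses its helical dihedral restraints, so both ends of an inserted peptide can remain at the same membrane surface. Such U shapes may need microseconds to extend, whereas atomistic windows last tens of nanoseconds. The pore then appears costlier, potentially by tens of kJ/mol, even after the profile has stopped changing.

Give every residue a helical assignment, including those at the bend. Allow 5 µs for adsorbed peptides to populate a restrained defect, enlarge it stepwise, and relax each window for 500 ns before backmapping. Leave the atomistic peptides unrestrained. At both resolutions, record how many span the pore and how many fold back, and confirm that tilt angles settle. Prepare three replicas alongside a bare bilayer.

This choice has limited, qualitative experimental support, and reports from other laboratories are inconsistent. Test it against a separately reported hinged preparation when resources permit. A peptide known to bend sharply inside pores should keep its hinge.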